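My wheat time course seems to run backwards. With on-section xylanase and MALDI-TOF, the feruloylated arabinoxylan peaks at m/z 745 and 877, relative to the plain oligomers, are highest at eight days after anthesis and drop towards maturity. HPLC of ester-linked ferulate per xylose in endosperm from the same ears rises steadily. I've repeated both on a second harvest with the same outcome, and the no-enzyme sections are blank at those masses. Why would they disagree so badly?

My best bet is that your early 745 and 877 signals are largely isotope peaks of acetylated arabinoxylan, which you can remove by adding acetylxylan esterase to the digest. Sodiated, monoacetylated oligomers of five and six pentoses fall at 743.22 and 875.26. Their M+2 peaks lie only about 0.01 from the feruloylated masses, beyond ordinary TOF resolution. Young wheat endosperm arabinoxylan is heavily acetylated and loses acetyl as it matures, which would give your trend. These fragments also need xylanase, so your blanks would be clean.

- Check the existing spectra first. Subtract about 9% of the 743 area from 745, and 12% of the 875 area from 877, then replot, treating small remainders as uncertain.
- Repeat with xylanase plus desalted acetylxylan esterase, at every age so that the ratios are comparable. Check that it spares a feruloylated standard, and raise the dose until 743 and 875 vanish at eight days. To confirm what remains at 745 and 877, use a feruloyl esterase with little acetyl esterase activity, or FT-ICR at a resolving power above 100,000. Alkali won't help because it removes both esters.
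- If the decline survives deacetylation, suspect falling release. Substitution and cross-linking can shield feruloylated regions from xylanase, while alkaline hydrolysis still recovers their ferulate. Digest isolated walls from each age and measure ferulate in both supernatant and residue.
- If release is similar, check that you are comparing the same tissue. Ferulate-rich aleurone in the dissected endosperm could raise the later HPLC values, so match your image regions to the dissection.

Meanwhile, trust the HPLC for the overall ferulate trend. Map 743 and 875 in your xylanase-only data too, as you may already have a good acetylation time course.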